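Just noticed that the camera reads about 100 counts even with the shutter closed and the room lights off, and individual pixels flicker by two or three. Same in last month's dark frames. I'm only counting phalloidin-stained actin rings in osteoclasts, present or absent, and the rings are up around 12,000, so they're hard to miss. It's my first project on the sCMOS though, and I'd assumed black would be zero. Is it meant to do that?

Yes, it's meant to do that. The manufacturer adds an offset, commonly 100 counts, so that noise can fluctuate in both directions without being clipped at zero. The flicker of two or three counts is ordinary read noise, and matching dark frames from last month show that the camera is stable.

With rings at around 12,000, the offset is less than 1% of your signal and won't affect a present or absent call. You can carry on counting without correcting anything.

If you'd like the background to look black, set the display minimum to about 100, which leaves the raw data intact. Should you later measure intensities or ratios, subtract the background first.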